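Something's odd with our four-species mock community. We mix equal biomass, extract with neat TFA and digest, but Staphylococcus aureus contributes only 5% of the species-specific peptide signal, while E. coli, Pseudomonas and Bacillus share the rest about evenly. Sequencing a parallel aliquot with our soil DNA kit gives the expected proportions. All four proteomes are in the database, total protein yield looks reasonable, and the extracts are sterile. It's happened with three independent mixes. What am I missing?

Most likely it's the TFA extraction, which works well for your other three species but can give far fewer S. aureus peptides than bead beating. Its thick, highly cross-linked wall may be responsible, though that isn't certain. Sterility doesn't prove lysis, and protein yield can look normal even with pure S. aureus. Your soil DNA kit almost certainly includes bead beating, which would explain the sequencing result.

I'd bead beat the whole mix in SDS with 0.1 mm beads for about five one-minute bursts, boil and clean up by SP3. If you need to keep TFA, remove residual wash buffer first, since it dilutes the acid, resuspend thoroughly and try 70 °C for three minutes in the hood before neutralising. The deficit can persist despite warming, and harsher heating risks hydrolysis. Recheck sterility after any change.

To confirm, extract equal pellets of pure S. aureus by your current method, heated TFA and bead beating, with E. coli as a control. Compare peptide identifications at equal loads, with match-between-runs off since it can hide losses. A large gain for S. aureus alone settles it.

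If identifications and yields both match, mix separate digests of the four species in equal peptide amounts. Roughly 25% S. aureus signal would point to your biomass measure, since equal OD or wet weight needn't mean equal protein. A share that stays low points to the analysis, particularly duplicate Staphylococcus entries causing peptides to be discarded as non-unique.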